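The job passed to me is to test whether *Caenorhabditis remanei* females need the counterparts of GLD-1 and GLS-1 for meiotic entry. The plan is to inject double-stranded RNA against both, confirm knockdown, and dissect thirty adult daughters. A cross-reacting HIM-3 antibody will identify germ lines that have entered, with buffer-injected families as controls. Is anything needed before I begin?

I notice that the treatment targets RNA regulation, while the answer depends on the treated cells producing one particular protein. If a treatment interrupts the making of a signal, the process behind it seems to stop. Bafilomycin can do this to the standard senescence stain, probably by disrupting the lysosomal enzyme involved, while cells otherwise remain senescent. If my knockdown similarly removes HIM-3, I'd wrongly call these genes essential for entry.

I can only suspect this in *C. remanei*. But *C. elegans gld-1 gls-1* germ cells do enter meiosis with no detectable HIM-3, by an unknown mechanism, so I need a pilot first. I'll validate phospho-SUN-1 and REC-8 antibodies on control females, then stain knockdown gonads with both and DAPI, keeping a second batch for HIM-3. Falling nucleoplasmic REC-8, crescents and envelope phospho-SUN-1 will count as entry even if HIM-3 is blank. I'll claim a block only if nucleoplasmic REC-8 persists throughout, without meiotic morphology or staining.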